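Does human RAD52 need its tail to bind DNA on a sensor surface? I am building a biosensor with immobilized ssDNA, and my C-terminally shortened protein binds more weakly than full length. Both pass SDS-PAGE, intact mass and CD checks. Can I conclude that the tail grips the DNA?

Not yet. Those checks cannot distinguish open RAD52 rings from closed ones. Tail deletions can enrich closed rings, which may bind ssDNA about an order of magnitude more weakly. Experience varies by lab, and some preparations are all closed, so check yours.

Run both proteins on Resource S (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl), where open rings elute earlier. Confirm the peaks by electron microscopy, then compare open against open at equal ring concentrations. If the difference disappears, it points to the tail controlling ring opening. Otherwise, test directly for DNA contact.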